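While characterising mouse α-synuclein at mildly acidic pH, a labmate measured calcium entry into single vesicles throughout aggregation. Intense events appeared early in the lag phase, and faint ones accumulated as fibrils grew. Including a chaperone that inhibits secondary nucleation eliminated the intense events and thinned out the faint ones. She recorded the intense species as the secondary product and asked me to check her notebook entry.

The intense events appeared when fibrils were scarce, so blocking fibril surfaces should hardly have eliminated them. The chaperone may be neutralising a primary product, with the faint species being secondary. She should compare each population's timing with fibril mass, run reactions with about 2% seeds, and try a chemically unrelated secondary-nucleation inhibitor. A primary product should rise early, become scarce with seeds and survive that inhibitor. Adding chaperone to preformed aggregates tests neutralisation. This reasoning comes from Aβ42, so her entry should read "origin unresolved" until those checks agree.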